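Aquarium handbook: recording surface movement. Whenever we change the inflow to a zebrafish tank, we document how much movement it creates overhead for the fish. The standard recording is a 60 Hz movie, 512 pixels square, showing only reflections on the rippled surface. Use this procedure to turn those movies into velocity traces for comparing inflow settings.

1. Enlarge the KLT point tracker's window to 129 × 129. Small windows, including the default, can mistake one ripple for another, producing false velocity spikes.
2. Select one pyramid level to keep distant lookalikes out of reach.
3. Allow 8 pixels of forward-backward error, because strict limits can reject most ripple tracks.
4. Watch the tracks over a short clip, since these values are only roughly tuned. Reduce the window only if jumps stay equally rare.
5. Label the output as image motion, because the water itself may move differently.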